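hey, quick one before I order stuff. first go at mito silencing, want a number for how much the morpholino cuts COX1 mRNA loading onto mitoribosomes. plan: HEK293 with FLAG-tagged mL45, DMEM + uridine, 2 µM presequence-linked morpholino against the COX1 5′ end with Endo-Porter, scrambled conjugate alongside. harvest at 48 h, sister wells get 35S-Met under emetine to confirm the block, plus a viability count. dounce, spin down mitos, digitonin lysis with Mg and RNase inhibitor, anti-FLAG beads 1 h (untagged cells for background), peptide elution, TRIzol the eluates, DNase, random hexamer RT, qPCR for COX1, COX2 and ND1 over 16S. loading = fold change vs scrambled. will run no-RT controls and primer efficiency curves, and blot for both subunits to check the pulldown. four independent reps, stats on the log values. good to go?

The amount of COX1 mRNA in an eluate depends on both how much transcript the mitochondria contain and what fraction of it is bound to ribosomes. Dividing by 16S corrects for recovery of the tagged large subunit, but does not separate those two quantities.

That matters after 48 hours of treatment. A morpholino bound to the 5′ end could alter processing or stability, and an untranslated message may turn over differently. If total COX1 mRNA halved while the loaded fraction stayed constant, the eluate would suggest a 50 percent loading defect. Labelling would show reduced COX1 synthesis, COX2 and ND1 could remain steady, and the blots and qPCR controls would all pass. Conversely, transcript accumulation would disguise part of a real defect. Because only eluates are extracted, nothing in the plan distinguishes these outcomes.

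Morpholino carried through extraction could also obstruct reverse transcription. However, its target is at the extreme 5′ end, and random hexamers prime throughout the message, so an ordinary internal amplicon should be largely unaffected. Mitochondrial DNA contamination is covered by DNase and the no-RT controls, while untagged cells reveal nonspecific binding to the beads.

Tagged mL45 will capture free large subunits as well as complete ribosomes, so dissociation could lower the apparent loading. Magnesium and mild digitonin lysis limit this, and a general loss should show in the small-subunit blot and the other two messages. Secondary effects of respiratory impairment should likewise appear in those messages or the viability count, with uridine offering some protection.

Make one addition before going ahead: save a fixed fraction of each cleared mitochondrial lysate before adding beads, and run it through the same extraction and qPCR. Report loading as COX1 over 16S in the eluate divided by the same ratio in the input, then compare with scrambled. Whether abundance will actually shift is uncertain, but it is very clear that without the input, the number risks reporting a change in transcript level as a change in loading.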